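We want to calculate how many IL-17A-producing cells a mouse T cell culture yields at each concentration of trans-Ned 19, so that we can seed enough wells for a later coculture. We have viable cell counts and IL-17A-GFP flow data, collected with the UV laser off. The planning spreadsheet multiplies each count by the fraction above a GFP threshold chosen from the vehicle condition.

A quick multiplication could overestimate the yield and leave the coculture short of producers, because some counted cells may be bright only with drug. Trans-Ned 19 can reach the GFP detector without UV excitation.

Write a cell's signal at concentration c as

S = A + G + D(c),

where A is autofluorescence, G is reporter fluorescence and D is the compound's contribution. A vehicle threshold allows for A alone, whereas a treated nonproducer emits A + D(c).

Let p be the true producer fraction and f the fraction of nonproducers exceeding that threshold. If all producers exceed it,

observed = p + (1 − p)f.

As D grows, so does f. The observed fraction therefore rises reproducibly with dose even when p is constant.

The right threshold must come from the distribution of A + D(c), which we obtain by making G zero. Expose GFP-negative cells to vehicle and each concentration, with the same activation, timing, washing and acquisition as the reporters. Leave UV and its channels unused, and examine every remaining detector. **Take each control's 99.5th percentile as the threshold for that concentration alone.** Multiply the resulting reporter fraction by the viable count to obtain the yield.

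Rearranging supplies a check:

p ≈ (observed − f)/(1 − f).

Measure f by applying the vehicle threshold to treated negatives. The two estimates should be close. Because D also adds to producers, any intensity you report needs the matching negative median subtracted in linear units.

Evidence for D rests on a single laboratory, so measure it locally. If it is undetectable throughout, one threshold suffices. If controls are missing, repeat the experiment before relying on a modest gain.

Before scaling up, verify the gain by ELISA and with BZ194, a different antagonist needing about tenfold higher concentrations. Follow proliferation too, since division slows around 50 µM trans-Ned 19 and stops around 100 µM. A higher producer fraction can still mean fewer producers.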